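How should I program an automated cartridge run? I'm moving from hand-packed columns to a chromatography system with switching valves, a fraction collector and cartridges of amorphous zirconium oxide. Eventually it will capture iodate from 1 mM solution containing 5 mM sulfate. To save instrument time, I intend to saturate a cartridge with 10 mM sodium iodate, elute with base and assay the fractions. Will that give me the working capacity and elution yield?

Best answer: Those numbers reflect the loading solution as well as the sorbent. In small columns, pure 10 mM iodate inflates capacity and leaves 10–20% unstripped, while 1 mM iodate with sulfate usually elutes fully. Expect similar behavior in cartridges.

Program four cycles with your working solution. Load until outlet matches inlet, rinse, and elute exhaustively with 0.1 M NaOH. Then wash, pass 0.1 M HCl until outlet pH matches inlet, and rinse again.

Bound iodate equals input minus flow-through and rinse losses, and yield equals eluted over bound. Evaluate the first cycle apart, as it may run low, and set routine loading from the later ones.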